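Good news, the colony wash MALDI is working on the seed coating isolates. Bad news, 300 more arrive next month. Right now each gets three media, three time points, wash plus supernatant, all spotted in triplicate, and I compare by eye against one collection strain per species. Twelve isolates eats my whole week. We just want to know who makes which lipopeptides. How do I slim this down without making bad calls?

I'd screen everything on one medium, at one time point, using washes only in duplicate, and save the fuller workup for doubtful isolates. That takes you from 54 spots per isolate to two, so all 300 fit on two 384-position targets with controls.

Choose the condition from your existing data by asking which recovers the most isolate and family combinations. If nothing stands out, start with 48 hours at 30 C on Landy agar or PDA, adding a second condition only if it catches a family the first misses. Work in 96-well format with a consistent loopful and solvent volume. Include a medium blank and known producers in each batch, and freeze the leftover washes for follow-up.

Replace the comparison by eye with a mass list. One collection strain per species is your biggest risk of bad calls, because production varies within species. Even the B. pumilus and B. licheniformis type strains can lack their signature lipopeptide despite carrying its gene cluster, so use a strain as a positive control only for products you've seen it make. Use MALDIquant or your instrument's batch software to match protonated, sodium and potassium ions for the surfactin, iturin, fengycin and kurstakin families. A reasonable starting rule is at least three homologues 14 Da apart, with signal to noise above 5, within about 0.1 Da in reflector mode, in both spots. Tune it on the isolates you've already scored.

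Record each family as detected, uncertain or not detected, and inspect only the uncertain spectra. Regrow those isolates and the complete negatives on a second medium at a later time. Also put a random 5 to 10% through the wider set of conditions to estimate what you're missing, especially fengycin, which surfactin can suppress and which is often stronger in supernatants.

Finally, group isolates by profile and confirm one or two per group by MS/MS or LC-MS/MS. Surfactins and iturins overlap in mass range, pumilacidin shares masses with surfactin, and lichenysin is only 1 Da lighter, so keep those names provisional until then. Try the whole workflow on your current isolates before the new ones arrive.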